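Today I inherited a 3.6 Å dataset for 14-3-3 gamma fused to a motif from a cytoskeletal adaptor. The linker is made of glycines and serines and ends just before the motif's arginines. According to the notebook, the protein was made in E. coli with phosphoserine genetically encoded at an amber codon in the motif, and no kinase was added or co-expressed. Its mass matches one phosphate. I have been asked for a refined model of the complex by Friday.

I first need to know whether the pocket could hold any phosphoresidue besides the intended one. With a fusion at this resolution, I would worry if PKA had been co-expressed. It can apparently phosphorylate a linker serine lying just ahead of the arginines, and that stretch may sit backwards in the groove. I would then have to count residues along the tether from the last helix and try both orientations.

Here, though, the phosphate went in during translation at one chosen codon. There was no PKA to modify the linker, and the mass agrees with that single site. The linker serines therefore give me no reason to doubt the register.

I'll build it the ordinary way. I will refine the core, look at the difference map, and make sure the pocket peak belongs to continuous peptide density. Then I'll borrow the backbone from a well-resolved complex, keep its direction, and number outward from the encoded phosphoserine. After restrained refinement, I'll check omit maps for each groove and remove whatever they do not support.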